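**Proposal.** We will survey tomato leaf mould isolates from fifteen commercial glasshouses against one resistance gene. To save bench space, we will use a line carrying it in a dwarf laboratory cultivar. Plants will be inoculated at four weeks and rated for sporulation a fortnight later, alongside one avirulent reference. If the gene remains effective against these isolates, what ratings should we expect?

**Review.** A cultivar selected for its size is being treated as neutral for disease response. Laboratory stocks often contribute something unadvertised to a readout. Certain Bacillus production strains, for example, contain old vector DNA and can test positive for a plasmid they never received.

Your dwarf host might also supply a false positive, by allowing sporulation that you would attribute to virulence. I would expect mostly low ratings, but could not rule out high ones even with an effective gene.

My evidence comes from another crop. In canola, background alone can lift an avirulent blackleg isolate from about 3–4 to 7–8 on a 0–9 scale. The reason is unknown, and some isolates are unaffected, so one reference cannot clear a line.

Please calibrate with several avirulent isolates and a virulent one. Hold high ratings as undetermined, and retest them in a tomato background known to express the gene strongly. Count an isolate as virulent only if disease there approaches that on its fully diseased susceptible parent.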